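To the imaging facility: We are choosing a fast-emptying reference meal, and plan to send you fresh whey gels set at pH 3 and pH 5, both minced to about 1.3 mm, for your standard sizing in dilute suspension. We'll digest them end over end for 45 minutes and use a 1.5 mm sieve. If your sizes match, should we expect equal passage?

Thank you for asking first. Our service would describe isolated starting particles, whereas your outcome depends on their condition after prolonged contact. Particles that adhere can build larger bodies during a process, and an initial measurement cannot reveal these.

Matching sizes could therefore lead you to treat your two meals as interchangeable. Expect essentially all the pH 5 gel to pass, but roughly a fifth of the pH 3 gel to remain. It is sticky, and probably forms clumps that tumbling fails to break. Other mixing methods may retain much less.

Please book the camera for the digestion itself, and bring an additional tube of each gel. At 45 minutes we'll pour each gently into a dish and photograph it undiluted, sizing clumps whole, before making our standard dispersed image. We'd treat this as a pilot, which should show whether oversized clumps account for the retention.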